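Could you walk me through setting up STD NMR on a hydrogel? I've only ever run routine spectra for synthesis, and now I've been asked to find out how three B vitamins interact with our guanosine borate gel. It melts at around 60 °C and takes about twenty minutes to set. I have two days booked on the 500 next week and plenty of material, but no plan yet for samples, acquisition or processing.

STD saturates the gel fibres and detects transfer to vitamins that bind and come off again. Prepare a blank gel, each vitamin in gel at 2 to 5 mM (solubility permitting), and each in borate without guanosine. Use D2O with matched pD and potassium. Melt at 75 °C, add vitamin, transfer 600 µL into warm tubes and rest overnight in darkness.

On day one, tune, shim and calibrate the 90° pulse at 298 K without spinning, then record fully relaxed proton spectra against a coaxial standard. On a Bruker, use stddiffesgp.3 with 50 ms Gaussian pulses, asking your manager to check the power. Start with 2 s saturation, a total recycle time of at least 6 s and 128 scans. Set off-resonance at 40 ppm and on-resonance on broad gel signal at least 1 ppm from vitamin peaks, trying −1 ppm first. Guanosine-free controls should show no STD, otherwise move the frequency or reduce power.

On day two, collect 0.5, 1, 2, 3 and 5 s buildups, allowing about three hours per sample, then run replicates.

Process both spectra identically and calculate (off minus on)/off for each peak. Fit exponential buildups and normalise initial slopes to each vitamin's largest, which marks the closest contact.

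No STD can also mean tight binding, so check for missing vitamin intensity against the controls, especially with riboflavin or pyridoxine, which can bind borate. If a vitamin lowers guanosine's STD, don't assume displacement, since fibres have no fixed number of sites and it might be joining them. Compare dissolved guanosine with the blank, and if needed look for rigid vitamin by solid-state carbon-13 NMR (CP/MAS) on wet gel.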